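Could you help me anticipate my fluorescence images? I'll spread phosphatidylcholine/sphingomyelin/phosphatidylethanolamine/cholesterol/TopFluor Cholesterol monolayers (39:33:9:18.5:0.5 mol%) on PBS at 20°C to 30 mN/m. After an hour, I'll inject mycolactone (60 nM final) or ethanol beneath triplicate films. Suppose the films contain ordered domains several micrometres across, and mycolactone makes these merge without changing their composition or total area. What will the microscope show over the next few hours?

Let's start with what makes the contrast. TopFluor Cholesterol generally favours cholesterol-rich, liquid-ordered regions, so we expect brighter patches on a dimmer background. Tightly packed, gel-like sphingomyelin domains could exclude it and look dark, but we would follow their merging just as well.

Could the probe itself create or distort the pattern? We have one labelled molecule per 200 lipids, replacing under 3% of the sterol. That might nudge a phase boundary, but to reorganise the film we would need to be very close to a mixing transition. With established micrometre-sized domains and the same label in the ethanol films, it is an unlikely source of a treatment difference.

Now let's draw two equal circles and merge them. We get twice the area and about 1.4 times the diameter. Composition is unchanged and the film is still one molecule thick, so brightness per unit area stays the same.

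Over the next few hours, then, we should see fewer, larger ordered domains, most likely bright, with wider gaps between them. We may catch pairs touching, forming necks and rounding off. Their total area fraction and contrast should hold roughly steady, while the ethanol films keep a finer pattern with slower spontaneous coarsening.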